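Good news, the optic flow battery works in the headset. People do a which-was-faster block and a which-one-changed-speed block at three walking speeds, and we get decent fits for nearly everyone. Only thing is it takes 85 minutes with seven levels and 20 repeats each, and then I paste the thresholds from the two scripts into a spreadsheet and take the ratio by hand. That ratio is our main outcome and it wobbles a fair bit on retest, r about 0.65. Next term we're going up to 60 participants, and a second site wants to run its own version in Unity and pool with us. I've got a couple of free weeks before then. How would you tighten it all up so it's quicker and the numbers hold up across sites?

I'd go adaptive and automate the analysis.

1. Use QUEST+ with about 70 trials per condition and priors from your existing data. That should halve the session. Include practice and counterbalance block order.
2. Fit both tasks from raw trials in one script. If the change straddles the comparison speed V, score it as (end speed − V)/V at both sites, since people can just compare end speeds. Using the full step doubles your ratio. Ratios compound both thresholds' noise, so make your outcome the log ratio averaged across speeds, provided they behave similarly. Pool with a hierarchical model that includes site.
3. Share one build and headset model if possible. Otherwise, match field of view, refresh rate, dot density, speed profiles and instructions, and compare frame logs.
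4. Retest about ten people, ideally at both sites, to catch large offsets before freezing the protocol.

First, refit your existing data using half the trials. If the averaged log ratio's reliability falls below about 0.8, plan two short sessions each.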